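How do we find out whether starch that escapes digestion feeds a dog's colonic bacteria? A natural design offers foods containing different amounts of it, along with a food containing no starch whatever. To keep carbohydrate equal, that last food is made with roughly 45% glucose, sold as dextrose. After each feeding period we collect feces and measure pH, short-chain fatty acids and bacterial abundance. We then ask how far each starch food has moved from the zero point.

The zero point may itself have moved. That much sugar can bring on diarrhea, most likely by holding water in the intestine. Acids drop, pH climbs and the bacteria change, so illness in the control gets credited to resistant starch.

Begin, therefore, with the animals. For each food, summarize stool consistency, fecal dry matter, amount eaten and weight change. Good stools score 3.5 to 4, where 1 is liquid and 5 is hard. Reports from different groups disagree, so verify tolerance in your own kennel.

Then compare every food with every other. A tight cluster of starch foods with one distant control should make you doubt the control. Expressing acids per gram of dry feces will not undo diarrhea, and higher microbial diversity does not rule it out.

Where the control dogs were sick, name that as the probable cause and draw your conclusions from the tolerated foods. At resistant starch levels of a couple of percent or less, total acids and microbiota may scarcely differ. Larger doses or other sources could still help.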